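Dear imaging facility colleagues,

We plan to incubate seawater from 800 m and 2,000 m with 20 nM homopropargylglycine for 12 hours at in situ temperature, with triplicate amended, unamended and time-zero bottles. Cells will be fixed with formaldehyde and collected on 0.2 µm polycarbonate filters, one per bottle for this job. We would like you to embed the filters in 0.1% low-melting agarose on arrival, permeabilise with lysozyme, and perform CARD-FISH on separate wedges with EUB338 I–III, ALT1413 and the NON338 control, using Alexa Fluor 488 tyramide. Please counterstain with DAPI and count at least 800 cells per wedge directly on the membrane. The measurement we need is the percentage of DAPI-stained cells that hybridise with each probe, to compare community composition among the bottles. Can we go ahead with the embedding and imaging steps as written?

The number you need is a ratio of two counts on the same membrane, so my concern is anything that could add green cells, conceal them or change the DAPI total.

The homopropargylglycine caught my eye because agarose can get in the way when cells must later be transferred off a filter. You are counting directly on the membrane, though, and have requested no click reaction. The incorporated amino acid is not fluorescent and should not react with the tyramide, so I expect it to be invisible here. Any effect it has on composition should appear in the comparison of amended and unamended bottles, while the time-zero bottles reveal changes caused by confinement. The agarose simply helps keep cells attached through lysozyme treatment and washing, and at 0.1% it should let the reagents through.

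Green fluorescence reports peroxidase activity, which can come from a cell's own enzymes or from probe sticking nonspecifically. Both would also light up the NON338 wedge, as would naturally fluorescent particles, so you already have the right control. Requiring a matching DAPI signal excludes most debris, and I expect little pigment fluorescence at these depths.

Missed cells are the other possibility. Deep-water bacteria often contain few ribosomes, but tyramide amplification is well suited to that problem, and it makes a yes-or-no count less sensitive to any rise in ribosome content during incubation. Lysozyme is appropriate for your bacterial targets, including the Alteromonas relatives detected by ALT1413. Archaea will stain with DAPI without binding the EUB338 mixture, so I would expect totals well below 100%. That is consistent with the percentage you have defined and would not in itself indicate failed hybridisation.

Finally, three wedges fit comfortably on one filter. With 800 cells counted, a group making up 10% of the community carries a counting error of about one percentage point, and your triplicates will capture variation among bottles.

I am confident that the method suits your measurement. Yes, please go ahead with the embedding and imaging as written.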